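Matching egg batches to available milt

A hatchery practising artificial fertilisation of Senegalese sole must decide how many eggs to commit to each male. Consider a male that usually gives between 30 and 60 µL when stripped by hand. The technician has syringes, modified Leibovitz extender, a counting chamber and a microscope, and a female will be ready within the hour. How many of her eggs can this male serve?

His capacity depends heavily on what happens in the first minutes after the milt appears. The pore is too narrow to catheterise easily, and urine nearly always comes out with the milt. It seems to trigger the sperm early by altering osmolality and pH. Collecting in a dry syringe lets this damage continue during measurement, while discarding contaminated drops wastes usable cells. The extender must already be in the syringe.

Before catching the fish, draw up four times the lowest likely yield, here 120 µL. Keep the liquid right at the tip and note the reading. Massage the testes gently several times and press along the ducts towards the pore. Take each drop into the extender as it emerges, urine included, and mix gently. Keep the first portion too.

Only now should you measure, using a pipette and microtube if the yield is very small. Suppose the total is 160 µL. Subtracting the preload gives 40 µL of milt, which needs 160 µL of extender altogether, so add another 40 µL. If you have used too much, record total volume divided by milt volume as the dilution factor. Hold the tube over ice and then refrigerate it at 4°C.

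Mix 1 µL with about 20 µL of seawater and score motility at 30 seconds, making three separate readings. Reject a sample that barely moves. Count the sperm in the diluted milt and calculate:

Viable eggs served ≈ diluted volume × concentration × motile fraction ÷ 1,600.

For example, 0.2 mL at 200 million sperm per mL and 30% motility would serve about 7,500 eggs. The divisor is a provisional guide for fresh gametes, so check it against your own fertilisation rates. Use the sperm early and retest after any delay, because even chilled, extended samples lose motility within six hours.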